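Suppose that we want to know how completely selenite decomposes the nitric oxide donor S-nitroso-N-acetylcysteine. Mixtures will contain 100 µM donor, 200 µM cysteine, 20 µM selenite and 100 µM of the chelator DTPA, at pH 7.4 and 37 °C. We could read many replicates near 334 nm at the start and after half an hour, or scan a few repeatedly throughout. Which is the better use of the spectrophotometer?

Trace copper is the usual worry with such donors, but the DTPA takes care of that. More important is that one wavelength must represent one substance while the mixture around it is reacting. A detector adds together everything in its channel, and if the chemistry changes the background, that change is credited to the target.

This happens when the crosslinking of silk and tissue matrix gels is followed by rising fluorescence. The crosslinking reagents dim the matrix's own glow, possibly by oxidation, so the reaction reads low despite a correct starting baseline.

Here the background could come from selenite and cysteine. With the related donor S-nitrosoglutathione and about 10 µM selenite or more, absorbance falls as the donor disappears within roughly five minutes, then climbs to a plateau as secondary products form. Subtracting absorbance at 500 nm does not remove their contribution, and complete decomposition can look about half complete. For our donor this is only a suspicion, but replicated endpoints would all share any such error.

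Choose the repeated scans. Collect spectra from 250 to 600 nm every 30 seconds for 30 minutes, and plot A334 − A500. Divide the fall to the minimum by the starting value, treating this fraction as a lower bound if the trace rebounds. Check whether the donor's band has vanished, and look for rising raw absorbance near 480 nm. Switch to endpoints only if these scans show no product interference.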